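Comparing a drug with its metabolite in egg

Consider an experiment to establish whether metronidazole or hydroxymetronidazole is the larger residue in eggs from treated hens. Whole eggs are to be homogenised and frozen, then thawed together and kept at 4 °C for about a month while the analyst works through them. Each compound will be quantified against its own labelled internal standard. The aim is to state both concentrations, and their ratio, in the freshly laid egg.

A straightforward reading would understate both concentrations and shift their ratio towards the parent drug. During a month of refrigeration, metronidazole in such homogenate typically falls by more than half, while hydroxymetronidazole falls by about three quarters. Small residues may cease to be detectable. Labelled standards give no warning, because they enter the sample at extraction, after the loss. Whether the egg itself or contaminating microbes destroy the compounds has not been established.

The remedy is to freeze homogenate promptly at −20 °C in single portions, thaw each on its extraction day, and finish the analysis within a month. Both residues are stable over that interval. Frozen storage has limits, however, and three months costs around 15% of the drug and 20% of the metabolite.

Material already chilled for weeks cannot be corrected with average loss factors. The analyst should freeze it, disclose how it was kept, and describe detected amounts as minimums and absent peaks as inconclusive. Calculate the ratio only from portions that stayed frozen and were analysed in time.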